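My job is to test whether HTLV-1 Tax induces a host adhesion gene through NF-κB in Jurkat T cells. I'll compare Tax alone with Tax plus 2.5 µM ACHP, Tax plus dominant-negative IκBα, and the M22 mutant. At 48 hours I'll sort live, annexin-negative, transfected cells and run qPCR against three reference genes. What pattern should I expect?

The obvious worry is that NF-κB blockade kills cells and spoils the RNA, but the sort removes dead and dying ones. Less obvious is that my three arms all rely on one unmeasured thing staying put. If it shifts, I get one error three times and mistake it for corroboration. In neurons, two blockers can both suggest that no calcium enters from outside when both are read only in cell bodies, probably because the entry happens out on the dendrites.

The place I'm not looking is the Tax protein pool. If that shrinks in every arm, induction could fall in all three whether or not NF-κB lies between Tax and my gene. I'd get a tidy figure and overstate the dependence.

And it can shrink, because in T cells NF-κB activity can protect Tax from degradation. Dominant-negative IκBα can cut its half-life by over a third, ACHP can lower the protein with little change in mRNA, and M22 may be barely detectable. Published experience is uneven, so I'll blot Tax from each sorted sample, within the linear range.

If it's down, I'll titrate wild-type plasmid without blockade, at constant total DNA, and calculate (observed fold change − 1)/(fold change expected at that Tax level − 1). Near one, Tax loss could explain everything. Well below one, I can argue for NF-κB, provided the expected induction is clearly above baseline.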